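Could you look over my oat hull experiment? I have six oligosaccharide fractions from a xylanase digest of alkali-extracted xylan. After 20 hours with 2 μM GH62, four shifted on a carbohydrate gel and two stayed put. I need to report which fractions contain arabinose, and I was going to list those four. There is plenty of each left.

The other two may contain it too. Arabinose can withstand prolonged GH62 treatment when an adjacent xylose bears arabinose or glucuronic acid, yet remain removable by GH51.

Run fresh aliquots untreated, with GH62 and with GH51, alongside an isolated-arabinose activity control. Shifts with both enzymes suggest isolated arabinose, while a shift with GH51 alone suggests decorated neighbours. If neither works, arabinose could be absent or capped. Confirm positions by tandem MS. Labs disagree about this effect, so check your enzymes on known isolated and adjacent substitutions first.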